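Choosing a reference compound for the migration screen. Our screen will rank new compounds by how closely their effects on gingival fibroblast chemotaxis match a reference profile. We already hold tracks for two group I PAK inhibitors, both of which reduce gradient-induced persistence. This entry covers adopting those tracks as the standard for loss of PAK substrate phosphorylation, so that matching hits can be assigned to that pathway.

1. Measure phospho-AKT, cortactin rings and spreading against vehicle. Both references may make PAK a PI3K-stimulating scaffold, but experience varies between labs, and phospho-AKT declines in some cancer lines.
2. Retest vehicle and each reference with and without 10 µM LY294002, because restraining PI3K can restore fibroblast persistence.
3. Verify that LY294002 alone leaves the gradient response intact, and that co-treatment removes excess signalling with PAK still inhibited. Otherwise the comparison is unreadable.
4. Adopt the standard provisionally, and only if the defect remains. A rescuable profile could select compounds that merely raise PI3K signalling.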